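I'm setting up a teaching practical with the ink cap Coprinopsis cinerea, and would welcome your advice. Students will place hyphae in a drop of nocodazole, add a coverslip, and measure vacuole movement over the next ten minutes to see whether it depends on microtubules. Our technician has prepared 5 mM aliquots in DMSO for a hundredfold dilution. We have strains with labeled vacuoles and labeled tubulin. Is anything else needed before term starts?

Your 5 mM aliquots stand out, because reaching 350 µM would mean 7% DMSO. You may need that dose: Podospora requires about that much for immediate depolymerization, and retains bundles at 175 µM. At your planned 50 µM, students could mistake transport on surviving bundles for microtubule independence. Findings are few and inconsistent between labs, so check Coprinopsis beforehand. Prepare a 33 mM stock, mount the tubulin strain in approximately doubling doses from 30 to 350 µM, and adopt the lowest that clears bundles before measurements begin. Give controls equal DMSO.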